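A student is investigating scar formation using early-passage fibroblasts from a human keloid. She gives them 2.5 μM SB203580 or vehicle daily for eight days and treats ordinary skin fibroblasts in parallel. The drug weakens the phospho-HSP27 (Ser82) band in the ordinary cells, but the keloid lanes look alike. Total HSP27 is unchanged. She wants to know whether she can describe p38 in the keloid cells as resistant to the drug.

HSP27 Ser82 can be phosphorylated by several kinases, whereas activation of MK2 reports directly on p38.

**Question 1. Do her blots demonstrate resistance?**

They do not. Another kinase could maintain the signal while p38 is blocked, and a marker that works in ordinary fibroblasts need not work in diseased ones. Rothmund–Thomson fibroblasts can show this mismatch. The evidence even there is limited, so she must test for it in keloid cells before assuming it.

**Question 2. What should she measure?**

She should blot paired lysates from young, cycling cultures for total MK2, separating the 45–50 kDa region well. Vehicle should give a doublet whose slower band is activated MK2. If it does not, the result is inconclusive. A sample treated with 30 μM anisomycin for 45 minutes helps locate the shifted band.

**Question 3. How should she act on the result?**

If treatment removes the upper band and spares the lower, p38 is inhibited, and she should keep her dose regardless of phospho-HSP27. If the upper band remains, she should check the drug and its delivery before suggesting resistance.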